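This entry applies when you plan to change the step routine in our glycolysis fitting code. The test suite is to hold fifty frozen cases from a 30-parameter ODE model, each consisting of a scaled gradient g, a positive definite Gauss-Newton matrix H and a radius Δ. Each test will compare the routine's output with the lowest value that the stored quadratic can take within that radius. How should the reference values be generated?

1. Identify what is being scored, because that decides the solver. In multi-start biochemical fits in fides with Gauss-Newton or SR1, exact subproblem solutions usually yield fewer successes per gradient evaluation than steps in the gradient–Newton plane, although labs disagree and a fitting project should check its own model. These tests ask only for a fixed quadratic's minimum, which the exact solver supplies by definition.

2. Solve Hs = −g, and keep s if ‖s‖ ≤ Δ. An unconstrained minimum inside the radius cannot be improved on.

3. Otherwise, find λ > 0 such that s = −(H + λI)⁻¹g has length Δ. Bisection works because the length falls steadily as λ grows.

4. Evaluate gᵀs + ½sᵀHs, and allow a small tolerance in the test, since rounding varies between machines.

5. Store that exact value as the reference for each of the fifty cases. A reference confined to a plane could sit above the true minimum, so generate them all with the exact solver.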